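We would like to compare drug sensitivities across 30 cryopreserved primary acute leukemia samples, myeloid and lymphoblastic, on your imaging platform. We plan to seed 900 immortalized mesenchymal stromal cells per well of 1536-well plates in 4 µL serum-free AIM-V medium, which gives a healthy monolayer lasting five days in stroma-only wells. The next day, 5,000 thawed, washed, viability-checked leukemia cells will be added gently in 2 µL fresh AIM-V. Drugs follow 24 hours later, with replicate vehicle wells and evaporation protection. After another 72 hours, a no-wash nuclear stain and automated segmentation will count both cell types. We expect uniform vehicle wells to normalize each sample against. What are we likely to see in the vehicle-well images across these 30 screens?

The timeline comes to five days from stromal seeding, so it just fits the demonstrated life of the monolayer. Evaporation is covered, and gentle addition with no washes leaves little opportunity for mechanical stripping. Five thousand blasts about 10 µm across cover roughly 0.4 mm² of a well floor of about 2 mm², so they should be countable if they stay dispersed.

Viability after thawing won't guarantee survival four days later, so I expect blast counts to differ widely between patients. Normalizing within each sample handles that, provided enough cells remain.

What I can't carry over is the health of the stroma, which was established without leukemia cells. Co-culture adds more than five blasts per seeded stromal cell, at about 800,000 per mL, for four days without feeding. The extra 2 µL helps, but metabolically active samples could still deplete or acidify the medium. Blasts also adhere to stroma, crawl beneath it and release cytokines and proteases. Without serum, the stroma has less attachment protein and protease inhibition to protect it. These effects should vary by patient, and I'd suspect active myeloid samples most, though lineage won't predict them reliably.

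If the stroma retracts, attached blasts will gather with it, and overlapping nuclei will be miscounted or misclassified. Support for the blasts will change too. Replicates could agree while all showing the same damage, so normalization would not restore comparability between patients.

I therefore expect many samples to show scattered blasts on intact stroma, some to show poor blast survival, and a subset to show thinned, clumped or detached stroma even without drug. I can't predict that fraction. Before committing the drug plates, I'd run each sample in a few vehicle wells for the full duration beside stroma-only wells, and screen those that retain a countable, intact co-culture.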